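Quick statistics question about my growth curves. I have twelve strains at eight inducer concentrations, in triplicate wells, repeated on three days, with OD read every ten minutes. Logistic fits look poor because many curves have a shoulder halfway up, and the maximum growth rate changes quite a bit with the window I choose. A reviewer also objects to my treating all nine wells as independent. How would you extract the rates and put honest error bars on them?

I'd drop the logistic model, estimate rates from the slope of log OD, and treat day as the unit of replication. The reviewer is right: you have three independent replicates, each measured in three wells.

1. Subtract the medium blank and take natural logs. Exclude readings near the noise floor, often below about 0.02 after subtraction, because small blank errors there badly distort slopes.

2. Fit a line over one fixed OD range below the shoulder, perhaps 0.03 to 0.15, with at least five or six points. Check that it looks straight, and apply the same rule to every well. This is steadier than the maximum sliding slope, which picks up noise.

3. Treat the shoulder as a possible second growth phase, from a nutrient switch, oxygen limitation or induction burden. If it matters, report a second rate, or use area under the curve to a fixed time as an overall measure.

4. Average the three well rates within each day. Plot the three daily values with their mean and a 95% confidence interval, which is the mean plus or minus 4.30 times their standard deviation divided by the square root of three.

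5. For comparisons, fit those daily means with strain, inducer as a categorical factor, their interaction, and day as a block. In R, that is lm(rate ~ strain * factor(inducer) + factor(day)). This removes shared day shifts and pools the error, usually giving tighter comparisons. Log the rates if scatter grows with the mean, and use Dunnett's correction for comparisons against one control.

A mixed model on individual wells is useful if many are missing, provided it includes random effects for day, plate and each condition within a day. If there is no straight stretch, use the peak derivative of a smoothing spline on log OD, with identical smoothing throughout.

For the reviewer, repeat the analysis with two neighboring OD ranges and show whether the conclusions hold.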